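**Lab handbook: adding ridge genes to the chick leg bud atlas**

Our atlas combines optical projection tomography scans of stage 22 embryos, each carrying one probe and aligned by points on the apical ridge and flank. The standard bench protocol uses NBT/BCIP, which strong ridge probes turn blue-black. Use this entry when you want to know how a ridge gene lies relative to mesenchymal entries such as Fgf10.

1. Inspect the ridge's autofluorescence. If stain has erased it, alignment loses its guide and ridge signal tends to map into mesenchyme, instead of floating outside the bud.
2. Flag overlap beneath such ridges as probably false, because this displacement mimics coexpression.
3. Repeat strong ridge probes with a peroxidase-linked antibody and fluorescent tyramide to keep landmarks visible. Skip glutaraldehyde, which raises background.
4. Verify remaining overlap by sectioning or double labelling, since even fluorescent maps cannot reliably tell adjoining layers apart.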